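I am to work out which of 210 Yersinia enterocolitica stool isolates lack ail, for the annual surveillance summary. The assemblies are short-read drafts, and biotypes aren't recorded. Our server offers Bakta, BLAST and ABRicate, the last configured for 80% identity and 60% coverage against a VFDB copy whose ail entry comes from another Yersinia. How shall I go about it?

The quickest route would have me seeking a gene in one species with a template from another. Anything that recognises by close resemblance can pass over a relative, and the output looks exactly like true absence. I remember that influenza typing primers validated mainly on bird viruses can fail on pig swabs full of virus, probably through poor matching, even while another viral gene amplifies.

My primer, so to speak, is the database entry, and the identity cutoff decides how much mismatch it tolerates. So my error would run one way, with carriers landing on the negative list.

The analogy can't tell me how many. It is known, though, that this screen can lose ail in all Y. enterocolitica carriers while still reporting other virulence genes and Y. pseudotuberculosis ail. Divergence is the likely explanation, and database versions may differ.

I'll therefore annotate everything with Bakta and align candidates to a Y. enterocolitica ail reference, so that I don't count the related OmpX. I'll also put a known biotype 4 carrier through both annotation and ABRicate, with settings unchanged. Until a search recovers that control's gene, its blanks go down as "undetermined".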